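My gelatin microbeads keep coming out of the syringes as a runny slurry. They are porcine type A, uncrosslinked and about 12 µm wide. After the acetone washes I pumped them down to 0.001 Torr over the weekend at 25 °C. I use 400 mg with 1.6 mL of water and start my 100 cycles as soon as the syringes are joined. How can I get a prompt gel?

The natural first move is to add more cycles, but that leaves the likely cause in place. Your weekend under high vacuum probably made the beads slow to wet, and they cannot stick together until they hydrate. Let this batch sit in its water for an hour, then mix as before. A firmer gel confirms the diagnosis. To avoid the wait next time, skip the pump entirely. Air-dry a thin layer, with ventilation, for 24 hours at normal atmospheric pressure, 25 °C and about 25% relative humidity, and cap it when the weight holds steady.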